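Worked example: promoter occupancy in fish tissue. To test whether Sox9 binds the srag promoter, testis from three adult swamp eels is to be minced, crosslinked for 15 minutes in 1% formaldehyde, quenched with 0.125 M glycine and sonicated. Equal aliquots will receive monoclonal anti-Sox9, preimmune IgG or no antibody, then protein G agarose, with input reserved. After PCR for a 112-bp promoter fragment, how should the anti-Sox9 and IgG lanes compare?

Formaldehyde fixes proteins to the DNA they occupy, and sonication breaks that DNA into pieces a few hundred base pairs long. If Sox9 sits on the srag promoter, the antibody will collect those pieces, and after the crosslinks are reversed they will serve as template for the 112-bp product.

Could a band arise simply because crosslinked chromatin sticks during precipitation? Some always does, and PCR can detect it. However, the preimmune IgG aliquot contains the same amount of the same chromatin and meets the same beads and washes, while the no-antibody aliquot shows what the beads collect alone. General stickiness would therefore put a band in those lanes too, and would not explain a strong band confined to anti-Sox9. The comparison holds with equal amounts of antibody and the PCR stopped before it plateaus.

The input should give a clear product, confirming that the fragment is present and amplifiable. Similar bands with anti-Sox9 and IgG would provide no evidence of binding.

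If Sox9 occupies the promoter, the anti-Sox9 lane should show a distinct 112-bp band, much stronger than the faint or absent bands in the IgG and no-antibody lanes. That pattern in all three eels supports Sox9 occupancy at or near this part of the srag promoter in testis.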